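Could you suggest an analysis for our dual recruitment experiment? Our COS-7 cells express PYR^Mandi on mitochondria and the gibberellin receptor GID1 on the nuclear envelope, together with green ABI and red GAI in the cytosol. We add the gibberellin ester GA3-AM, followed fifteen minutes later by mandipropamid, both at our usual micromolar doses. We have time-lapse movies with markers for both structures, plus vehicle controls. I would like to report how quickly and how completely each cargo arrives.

Go ahead with ordinary colocalization analysis at your current doses. Cross-activation is a concern when an engineered receptor meets its parent's ligand, as when micromolar ABA-AM weakly activates PYR^Mandi. Your other inducer is a gibberellin acting through an unrelated receptor, and that system is orthogonal to the mandipropamid one, so no selectivity titration is needed.

Subtract background, mask each structure and calculate its cargo's structure-to-cytosol intensity ratio over time. Compare this with the pretreatment baseline and vehicle controls, then report plateau enrichment and time to half-maximum for each cell.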